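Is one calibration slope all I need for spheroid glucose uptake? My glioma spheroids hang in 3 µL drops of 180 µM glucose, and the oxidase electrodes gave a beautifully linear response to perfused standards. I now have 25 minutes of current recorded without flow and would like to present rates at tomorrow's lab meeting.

Best answer: Tomorrow's rates could be far too low, because these electrodes read hydrogen peroxide, which can pool in stagnant drops. Not every device is affected. Trust the slope only if an enzyme-free electrode shows little signal and tissue-free drops read accurately, given evaporation.

With appreciable peroxide, collect hours of data and fit background-subtracted current × (volume/initial volume) to a·exp(−kP·t) + c·exp(−kt). A static peroxide-only run identifies kP. The other constant, k, describes glucose depletion by spheroid and enzyme together, so deduct the enzyme's share. Call the rates provisional until you have assayed recovered drops.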